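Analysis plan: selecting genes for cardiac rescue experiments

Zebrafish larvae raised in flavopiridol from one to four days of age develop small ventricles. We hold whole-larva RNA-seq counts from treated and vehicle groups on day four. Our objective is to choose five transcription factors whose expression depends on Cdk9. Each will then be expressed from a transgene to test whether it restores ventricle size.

Candidates will not be ranked by their day-four decrease, because that could discard the genes we want. Even with daily dosing, polymerase II Ser2 phosphorylation can normalise by then, with extra Cdk9 protein and initially reduced gata4 now above control. Small ventricles may simply outlast the inhibition.

1. We will collect RNA and protein from treated and vehicle siblings after 3, 6, 24, 48 and 72 hours of exposure.
2. We will blot for phospho-Ser2, Cdk9, a loading control and, if an antibody works, total polymerase II.
3. Normalised phospho-Ser2 in treated larvae will be divided by the same-age control value. A return towards one will suggest adaptation, with rising Cdk9 counted only as support.
4. Genes will be ranked by their decrease at the earliest time when that ratio is clearly below one.

Later reversals will not disqualify a candidate, even if phosphorylation stays low, since transcripts can rebound without it recovering. Evidence for recovery is limited to whole larvae, so we will check hearts where feasible. Because flavopiridol inhibits other kinases, shortlisted genes will undergo a genetic check, with Cdk9 protein loss measured, before cloning.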